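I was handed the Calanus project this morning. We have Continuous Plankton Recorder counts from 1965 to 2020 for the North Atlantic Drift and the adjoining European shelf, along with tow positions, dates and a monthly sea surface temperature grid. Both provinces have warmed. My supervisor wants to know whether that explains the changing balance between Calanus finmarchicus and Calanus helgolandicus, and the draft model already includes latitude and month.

These samples come from wherever cooperating merchant ships happened to sail, and routes open, close and move. A shift in longitude toward colder water would pass straight through our latitude adjustment. With regional warming of only a hundredth or two of a degree per year, the bias could outweigh the whole signal. In the Drift, I should expect flat or falling temperatures at the tow positions. The shelf is likelier to track its province, though the evidence is limited and I will check both.

Before touching the counts, I will make two tables per province from our grid: the towed cells and months, binned and weighted like the Calanus data, and all cells and months. Each gets temperature = month effect + a × centered latitude + b × year + error. What matters is whether the b values agree, given their intervals. A constant cold offset would not spoil the trend.

If they differ, I will plot tow longitude against year and refit on consistently towed cells. If that resolves nothing, I will describe the species shift at sampled locations and leave its cause open.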